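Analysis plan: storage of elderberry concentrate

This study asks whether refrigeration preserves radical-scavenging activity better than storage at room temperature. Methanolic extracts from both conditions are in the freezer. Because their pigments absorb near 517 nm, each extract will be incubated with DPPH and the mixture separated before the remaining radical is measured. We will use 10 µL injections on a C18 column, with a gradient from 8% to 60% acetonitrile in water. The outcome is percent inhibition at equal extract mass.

Most analysts would begin with the familiar plate concentration of about 100 µM DPPH. We will not, because a water-rich separation itself reduces the radical to DPPH-H and could leave even the control without a peak. Shortening the run would help little, since water content matters much more than time. The working concentration will therefore be settled before any extract is used.

1. Eluents will contain no acid, which can create extra peaks and spoil the separation of the two forms.
2. We will inject methanolic DPPH alone from 0.5 to 3 mM in 0.5 mM steps, under the study's gradient and injection volume.
3. We will divide the radical area at 517 nm by the DPPH-H area at 330 nm. DPPH-H elutes earlier and has no 517 nm band.
4. We will plot this ratio against concentration, exclude detector saturation, and adopt a concentration on the level portion. Our provisional choice is 2.5 mM. Support for that value is limited to one system, so our plot will decide. Any change of column, gradient or injection volume will trigger a new series.
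5. If 2.5 mM is confirmed, five volumes of 3 mM DPPH will receive one volume of extract, or methanol for controls, and stand for 50 minutes. A common extract dilution will keep the remaining radical within the calibrated range.
6. Inhibition will be calculated as 100 × (control area − sample area)/control area at 517 nm.
7. We will inspect the calibration intercept, since a high R² can conceal loss. Absolute values will be calculated after converting areas to concentrations.
8. Flavone will serve as an inactive control, and mixing must leave both its peak and the radical peak unchanged. If resolution permits, selected mixtures will be rerun from 30% acetonitrile. Disagreement beyond a few percentage points will prompt a review of the concentration before storage conditions are compared.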